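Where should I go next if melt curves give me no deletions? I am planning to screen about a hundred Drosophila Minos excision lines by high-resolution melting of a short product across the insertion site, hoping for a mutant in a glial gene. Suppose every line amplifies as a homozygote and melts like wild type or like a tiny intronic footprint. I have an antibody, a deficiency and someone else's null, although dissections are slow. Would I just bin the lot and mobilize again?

A melt curve describes only the DNA between your primers. Minos excision lines can lack detectable protein even when the element has left completely and sequencing finds no coding change, so your curves would not show that those lines are functional.

With no alleles from PCR, staining is worth the dissections. Nobody has established how often it pays off, or that it beats PCR as a first screen.

Confirm that your antibody loses its signal in animals lacking the gene. Then stain homozygotes from each line beside wild type and the null. A few normal lines cannot exclude a rare mutant among the rest.

Cross anything reproducibly faint to the deficiency and the null, and score staining and phenotype. If it complements, suspect the background or the stain. If it fails, keep it, test cDNA rescue, and sequence the region, including introns. Bear in mind that a blank stain cannot separate a null from a strong hypomorph.

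Stain every line before binning any, and take your control from those verified as normal.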